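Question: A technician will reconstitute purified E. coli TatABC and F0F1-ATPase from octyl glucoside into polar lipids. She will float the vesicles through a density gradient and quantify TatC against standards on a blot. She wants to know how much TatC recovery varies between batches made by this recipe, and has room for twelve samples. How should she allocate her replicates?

Model answer: Unincorporated aggregates might seem likely to inflate recovery, but flotation leaves them behind.

The recipe is a minimal one, and machinery deprived of its usual associates often loses activity. Indeed, these vesicles should transport essentially nothing, because they lack sufficient MPIase, a glycolipid that Tat requires. A transport assay would call for fusing in MPIase and diacylglycerol, at about 5% of phospholipid each, and scoring protease-protected precursor.

However, lost activity misleads only when the measurement depends on function. She is measuring how much protein this particular recipe recovers, and idle TatC blots just as active TatC does.

She should therefore keep the recipe and replicate the reconstitution itself. Six independent batches, made on different days and each loaded twice, would serve. She should express recovery as a fraction of input, estimate blotting error from the duplicates, and report the variation between batches.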